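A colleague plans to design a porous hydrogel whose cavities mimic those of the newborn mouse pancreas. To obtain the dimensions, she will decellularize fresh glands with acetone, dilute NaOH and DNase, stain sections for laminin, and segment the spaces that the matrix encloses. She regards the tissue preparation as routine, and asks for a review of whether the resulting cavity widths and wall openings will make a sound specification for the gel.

Crosslink the glands with the carbodiimide EDC before removing any cells, and take the dimensions from those scaffolds. Without that step, newborn mouse pancreas collapses during this procedure, even though the alkali is weak and the exposure short. Laminin survives, so the software would still find something to segment. However, it would read flattened compartments as narrow cavities and broken basement membranes as openings, and both errors would be built into the gel. EDC, which links carboxyl groups to amines, keeps the architecture and basement membranes visibly close to native while cellular staining still disappears.

The revised procedure is as follows.

1. Make up 5 mM EDC in 0.1 M MES, pH 4.7, just before use.
2. Agitate the fresh glands in it for 5 minutes at room temperature, then rinse with water. This is the step on which the geometry depends.
3. Transfer them to acetone for 2 hours, replacing it after the first hour, and rinse with water.
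4. Treat with 10 mM NaOH until they are transparent, which takes about 20 minutes, and rinse again.
5. Digest with 500 U of DNase I at 37°C for 2 hours, then rinse.
6. Section the scaffolds alongside native glands of the same age. Stain for laminin to trace the walls, and for nuclei and E-cadherin to confirm that the cells are gone.
7. Segment the laminin outlines, with the native sections as the structural reference.

The specification should cover shape alone. Most sulfated glycosaminoglycans are lost even with EDC, and the treatment cannot be assumed to leave stiffness unchanged, so these scaffolds should not set the gel's composition or mechanics. There is also no reason to crosslink harder for this purpose, since doing so risks retaining cell-surface proteins.

With the five-minute pretreatment added, the plan should go ahead.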